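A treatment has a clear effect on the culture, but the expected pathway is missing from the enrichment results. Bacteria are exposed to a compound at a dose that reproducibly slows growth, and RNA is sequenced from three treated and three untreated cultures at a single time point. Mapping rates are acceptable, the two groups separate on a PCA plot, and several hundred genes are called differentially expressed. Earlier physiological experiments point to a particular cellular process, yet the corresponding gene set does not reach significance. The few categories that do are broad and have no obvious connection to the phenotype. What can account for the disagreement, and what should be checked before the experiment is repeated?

Most likely, the process is inhibited without its genes changing much. Compounds usually act on proteins, and any compensating transcription can be swamped by the general response to slower growth.

Plot the expected genes individually first. Small, consistent shifts call for GSEA on all genes, ranked by test statistic. Habitually variable genes can still bury a tightly constrained pathway, so if a large, diverse expression compendium exists for the species, also try regressing each gene's variability across conditions out of its fold change magnitude before ranking. If only a subset responds, or genes move in opposite directions, test regulons instead. If genes are missing, check identifiers, annotation and filtering, and use only tested genes as the background.

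If they are flat, timing is the next suspect. Repeat with samples at about 5, 15 and 45 minutes, including a known inhibitor of the process and an unrelated one at matched growth inhibition. Should the known inhibitor also leave the pathway unchanged, turn to precursor incorporation, metabolite measurements or resistant mutants.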